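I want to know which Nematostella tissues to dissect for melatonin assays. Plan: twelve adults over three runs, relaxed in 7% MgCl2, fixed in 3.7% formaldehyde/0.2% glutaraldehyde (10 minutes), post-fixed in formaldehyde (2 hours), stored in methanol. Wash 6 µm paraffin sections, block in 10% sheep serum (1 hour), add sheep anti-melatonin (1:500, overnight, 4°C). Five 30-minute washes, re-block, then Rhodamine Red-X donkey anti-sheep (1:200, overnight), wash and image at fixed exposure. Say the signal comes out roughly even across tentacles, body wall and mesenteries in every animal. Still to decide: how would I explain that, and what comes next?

The first comparison is between the sources of sheep IgG. Serum contains roughly 10–20 mg/ml, so the block supplies 1–2 mg/ml. The primary, even as whole antiserum at 1:500, supplies only about 20–40 µg/ml, and the secondary is roughly 5 µg/ml. Donkey anti-sheep cannot distinguish blocking IgG from primary, and re-blocking recoats the section after the washes. Adsorbed IgG will therefore be labelled everywhere. If serum remains during the secondary incubation, its several-hundredfold excess will instead consume the secondary, leaving dim, flat background. Even 1% carryover rivals the secondary.

Retention is the next problem. Melatonin is a small, solvent-soluble molecule of 232 Da without a primary amine for efficient aldehyde coupling. It diffuses across 100 µm in tens of seconds, against minutes to hours for fixation and hours or longer in methanol and embedding solvents. Much is probably lost.

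Glutaraldehyde fluorescence could contribute, but 0.2% for ten minutes is mild and probably matters less than the blocking error.

Even signal would most likely be background from the sheep serum and anti-sheep pairing, and says nothing about melatonin distribution. Compare unstained sections with no-primary sections blocked in sheep or donkey serum. Signal confined to the sheep block confirms the cause. Any repeat should use donkey serum and a melatonin-preabsorbed control. To choose tissues, dissect fresh tentacles, body wall and mesenteries at one time of day, freeze promptly, and measure extracts by LC-MS/MS with a deuterated standard, pooling as needed and normalising to protein.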